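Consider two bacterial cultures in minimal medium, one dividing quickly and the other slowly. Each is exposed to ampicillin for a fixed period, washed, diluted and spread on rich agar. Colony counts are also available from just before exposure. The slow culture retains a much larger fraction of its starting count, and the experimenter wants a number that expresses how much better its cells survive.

A colony requires a cell both to survive treatment and to grow on the plate. Call the surviving fraction S and the chance that a survivor forms a colony r. If untreated cells plate efficiently, the measured fraction is rS. Therefore:

Apparent protection = (S_slow/S_fast) × (r_slow/r_fast).

The last factor cancels only if recovery is equal. However, ampicillin can leave wall-damaged cells that regrow in their own liquid medium but die on rich agar. In fast cultures r may be only a few percent, while in slow cultures it stays near one. Most of the apparent protection can then come from plating.

Colonies alone cannot separate r from S, so we need to count in liquid. Wash each sample and resuspend it to its original volume in its own treatment medium without drug. Make at least three tenfold series in that medium, continuing until the last wells receive no cells. Incubate at the growth temperature, limiting evaporation, until no further wells become cloudy. One cell needs several hours of lag plus about 28 doublings.

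Suppose the sample holds λ viable cells per mL. A well retaining vᵢ mL of it receives a Poisson number of cells, so it stays clear with probability exp(−λvᵢ). If pᵢ of nᵢ wells grow, the log likelihood, apart from a constant, is:

Σ[pᵢ ln(1 − exp(−λvᵢ)) − (nᵢ − pᵢ)λvᵢ].

Setting its derivative to zero gives:

Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ.

The solution is the most probable number, or MPN. Divide it by the pretreatment MPN to obtain S, and compare S between conditions. Three wells per dilution leave about fivefold uncertainty either way, so modest effects need more wells and independent cultures.

Finally, plate the same suspensions. The MPN-to-colony ratio estimates 1/r and should be near one before treatment. Measure it for every condition, because these losses have been characterized in few systems. Wherever it remains near one, plates are adequate.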